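Can two proteins seem to move together merely because one becomes more plentiful? In STED super-resolution microscopy, a scarce membrane protein appears as faint, scattered dots, since only some molecules are labelled and each spot gives few photons. This noise probably depresses its correlation with a membrane marker, so raising its abundance can raise the score without any relocation. A statistic meant to report position ends up reporting amount too.

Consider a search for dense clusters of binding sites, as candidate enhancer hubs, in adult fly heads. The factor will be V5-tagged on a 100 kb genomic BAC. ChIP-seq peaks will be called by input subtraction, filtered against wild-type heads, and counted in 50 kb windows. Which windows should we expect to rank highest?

The ranking treats all windows as equally supplied with DNA, and they are not. Where amount feeds into a score, the best-supplied cases tend to lead. Here DNA copy number stands where protein abundance stood, although the arithmetic differs. Transgene reads align to the clone's native position, and multiplying ChIP and input by c leaves c × (ChIP − input). This probably carries background over the calling threshold. Windows around the factor's own gene may therefore rank near the top and be mistaken for a hub.

Neither input nor an untagged control reliably prevents such crowding of a BAC's source interval. It can account for over a quarter of a short peak list, though evidence on its size is thin. Exclude the full 100 kb before ranking, and derive the factor's motif from peaks outside it. Return peaks one at a time, only with independent support such as a strong motif near a distinct summit, and count only those towards a hub.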